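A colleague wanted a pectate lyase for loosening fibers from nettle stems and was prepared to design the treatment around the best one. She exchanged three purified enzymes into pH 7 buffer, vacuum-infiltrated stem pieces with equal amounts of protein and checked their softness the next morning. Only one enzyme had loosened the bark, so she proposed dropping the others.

A pectate lyase can soften tissue readily at one pH and seem inert at another, so her winner may simply suit pH 7. Before dropping anything, she should follow polygalacturonate cleavage at 235 nm from about pH 3.8 to 10. She should then dialyze each enzyme into phosphate-free buffer at its optimum and repeat the infiltration with equal protein and calcium. Each needs companion stems given only its final dialysate, since buffer can itself damage tissue. The limited evidence comes from leaves, so keeping a pH 7 set will show whether stems respond similarly.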